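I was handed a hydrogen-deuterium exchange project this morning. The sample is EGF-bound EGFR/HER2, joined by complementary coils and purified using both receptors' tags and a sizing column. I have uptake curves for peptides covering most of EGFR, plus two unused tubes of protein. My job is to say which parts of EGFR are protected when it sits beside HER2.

Mean uptake averages over every EGFR molecule, whatever its partner. Even this purification can leave roughly equal amounts of homodimer and heterodimer, so I could mistake EGFR self-contacts for HER2 contacts. That proportion is uncertain, so I'll measure the EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only those dimers present, just 1/R of my EGFR sits beside HER2. Matched homodimer data then give D_hetero = R × D_observed − (R − 1) × D_homo. I'll cross-check by replacing EGFR's dimerization arm, which selectively disrupts homodimers, and remeasuring R.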